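An electrophysiologist naturally expects a drug that excites an isolated neuron to excite it in tissue. Yet a nitric oxide donor can do almost nothing in a snail ganglion, which makes the messenger itself. Suppressing that production restores the response.

Similarly, human UDP-glucose dehydrogenase purified from bacteria seems naturally slow to start. In fact it carries a bacterial metabolite that imitates its inhibitor. In each case, the material has been dosed before the experiment begins.

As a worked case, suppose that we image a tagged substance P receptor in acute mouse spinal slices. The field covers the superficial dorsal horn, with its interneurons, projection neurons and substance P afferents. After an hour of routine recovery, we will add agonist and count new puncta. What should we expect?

The afferents are an internal source, like the ganglion or the bacterial host. If cutting empties them, expect abundant starting puncta and a rise that understates the receptor's responsiveness.

For NTSR1 in midbrain, where such release is probable, the remedy is recovery in 1 μM SR48692, withdrawn only at imaging. Carryover still permits a clear response to 10 μM PD149163. That success may not transfer, since restoring delta opioid receptors to the surface after slicing requires suppressing electrical activity instead. For the spinal slices, choose a reversible antagonist of their own receptor and pilot recovery with and without it. Take drug-free baselines, apply a high agonist dose, and keep the pretreatment if it lowers starting counts while preserving a clear response.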